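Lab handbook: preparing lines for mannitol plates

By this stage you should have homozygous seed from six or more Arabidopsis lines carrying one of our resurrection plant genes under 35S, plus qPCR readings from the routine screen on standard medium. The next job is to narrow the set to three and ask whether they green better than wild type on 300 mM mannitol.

A quick verdict of "no tolerance" can wrongly condemn a gene whose transcript disappeared on the test plates. The 35S promoter does not guarantee steady RNA levels under stress.

1. Plate every line and wild type on standard medium and 300 mM mannitol, with three or more independent pools each. Replication separates real losses from noise.
2. Harvest within the window for scoring greening, because expression matters then. Consider adding same-stage seedlings treated or mock-treated for 24 hours, since mannitol delays growth.
3. Compute ΔCt as transgene Ct minus average reference Ct. Use references unmoved by mannitol, or their shifts will distort the answer.
4. Keep the three lines with the lowest ΔCt on mannitol. This step matters most, because these lines have the most transcript during the test.
5. Record 2^−(mannitol ΔCt − standard ΔCt) with the greening scores, so readers can see how much expression remained. One means no change, and 0.25 means a quarter is left.
6. If independent lines all decline, suspect the construct and mark negative results inconclusive, because the gene may not have had a fair test.

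Evidence for such losses is sparse, so measure before rebuilding anything.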